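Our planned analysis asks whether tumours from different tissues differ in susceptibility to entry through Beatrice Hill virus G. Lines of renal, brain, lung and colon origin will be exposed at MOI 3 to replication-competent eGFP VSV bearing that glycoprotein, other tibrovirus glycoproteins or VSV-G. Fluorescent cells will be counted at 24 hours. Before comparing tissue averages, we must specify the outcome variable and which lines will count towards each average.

The outcome will be the percentage of cells positive with Beatrice Hill virus G. Every line will receive every envelope, and strong infection through any one will qualify it. Lines weak with all of them will be listed separately as unresolved. Requiring VSV-G infection would bias the renal and brain groups by removing RXF-393 and SNB-75, which resist VSV-G but are efficiently infected through our glycoprotein of interest. Dividing by VSV-G would instead give those lines inflated values and drag their tissue averages upwards. We will therefore compare tissues on undivided percentages and tabulate VSV-G separately.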